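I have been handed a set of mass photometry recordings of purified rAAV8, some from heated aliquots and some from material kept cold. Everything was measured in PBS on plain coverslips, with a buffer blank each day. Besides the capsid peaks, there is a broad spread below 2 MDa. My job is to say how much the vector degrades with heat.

I need the negative masses first. Capsids repeatedly touching and leaving glass apparently generate low-mass counts, which capsid-free blanks cannot reproduce. Subtracting the cold sample fails too, because heating makes VP1/VP2-containing capsids stick, suppressing that background.

For each aliquot, I'll calculate unbinding/(binding + unbinding) in mirrored capsid windows. If the spreads on both sides of zero follow it, I'll suspect an artifact. Real damage remains possible, so I'll require sedimentation evidence for fragments and nuclease sensitivity for DNA. Calling extra empties ejection will need empty-free starting material or an internal standard.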